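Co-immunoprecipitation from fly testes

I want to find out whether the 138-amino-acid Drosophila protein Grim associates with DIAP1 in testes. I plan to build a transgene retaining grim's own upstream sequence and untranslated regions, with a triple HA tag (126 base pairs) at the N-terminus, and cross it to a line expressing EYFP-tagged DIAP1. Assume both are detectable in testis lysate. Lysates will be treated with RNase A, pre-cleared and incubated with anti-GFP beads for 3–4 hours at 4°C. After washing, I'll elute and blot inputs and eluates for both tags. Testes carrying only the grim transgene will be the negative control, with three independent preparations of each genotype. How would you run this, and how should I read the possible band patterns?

The tag adds 42 residues to a 138-residue protein, which raises the question of whether Grim will still behave normally. Size alone is usually tolerable for a flexible epitope, but here the position matters. Grim binds DIAP1's BIR domains through an IAP-binding motif at its extreme N-terminus. The initiator methionine is removed, exposing an alanine whose free amino group fits into the BIR pocket. Placing HA ahead of that alanine destroys this main binding site, however well the transgene is expressed.

As designed, expect both proteins in the input and EYFP-DIAP1 in the eluate, with little or no HA-Grim. That negative would say nothing about native Grim, and any residual band would not represent the normal N-terminal interaction.

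With a suitable construct, HA in all three double-tagged eluates but no control eluates, given matched inputs, would support an association that survives RNase treatment. Similar HA in the controls would mean background binding to the beads. No EYFP-DIAP1 in the eluate would mean a failed pull-down. Good DIAP1 recovery without HA would mean no detectable association under these conditions.

Rebuild the transgene with the triple HA at the C-terminus, just before the stop codon, leaving the native Met-Ala start intact. Then run your planned protocol with cold, mild detergent lysis and protease inhibitors, keeping the RNase treatment, control genotype and three preparations.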